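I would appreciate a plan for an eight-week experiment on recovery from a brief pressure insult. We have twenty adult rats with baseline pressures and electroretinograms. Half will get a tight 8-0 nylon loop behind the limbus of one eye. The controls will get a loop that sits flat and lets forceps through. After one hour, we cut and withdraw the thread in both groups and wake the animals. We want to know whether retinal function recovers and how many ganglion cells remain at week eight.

Your flat control is suitable. That fit causes trouble when the loop is left on the eye, where it seems to tighten and can bring on lasting hypertension after three to five weeks. A retained sham therefore needs obvious slack and weekly validation. Your threads come out after an hour, so nothing remains to tighten during the eight weeks of follow-up. You can use the ordinary design.

1. Randomize the rats to the two groups and mix their order across surgery days. Decide beforehand what pressure counts as a successful insult and which surgical complications require exclusion.
2. Place the nylon through five or six subconjunctival anchors, 1.5 mm behind the limbus, and secure it with a slipknot and three simple throws. Use the same number of anchors in both groups so that tissue handling matches.
3. In treated eyes, draw the loop in until forceps meet resistance. In controls, let it rest flat without indenting the globe, just as you proposed.
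4. Take a pressure at two minutes. Tight loops should give something near 45 mmHg, and controls should be close to their anesthetized starting value. Repeat the measurement during the hour to document each eye's exposure.
5. Withdraw the whole thread at one hour and confirm that pressure has come down. Give both groups the same anesthesia time, corneal lubrication and pain relief.
6. Repeat the electroretinograms at fixed intervals, such as weeks one, four and eight, under the conditions used at baseline. Check healing and pressure at those visits as part of routine care.
7. Count ganglion cells at week eight with group identities masked. Compare counts and functional changes between groups, treating each rat as one observation, and report any exclusions.

The difference between the groups then estimates the lasting effect of that hour of compression.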